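There's a flicker, lasting about a millisecond, in confocal recordings of tagged cell-surface receptors. It looks like the tag blinking, but it can come from receptors moving inside the cell, because the focus reaches well beneath the membrane. Call it blinking, and you've assigned those receptors to the surface.

Out in the field, someone grinds up a tsetse fly and detects trypanosome DNA. Is the fly infected? Perhaps it has only drunk infected blood, whose traces reportedly persist for days in the abdomen. Both signals are real, but each includes something nearby that the investigator never meant to count.

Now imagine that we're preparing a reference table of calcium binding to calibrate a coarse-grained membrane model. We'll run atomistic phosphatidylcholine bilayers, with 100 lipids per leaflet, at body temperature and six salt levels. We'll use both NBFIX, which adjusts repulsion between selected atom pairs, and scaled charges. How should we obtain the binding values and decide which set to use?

You may be reaching for density against depth. But that defines membership by a detection zone, and anything loitering in the zone gets enrolled. Our headgroup region corresponds to the confocal focus or the whole fly, and its extra occupants are ions that keep their water shells. We'd overstate binding and might think either set would do.

Here is what the analogies can't tell you. On phosphatidylcholine, NBFIX suppresses direct contact and falls well below experimental binding, whereas charge scaling falls only slightly below, yet their profiles can look alike.

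We can't dissect away the extra occupants, so we separate them by distance. Count an ion once when it's within 0.325 nm of any phosphate or carbonyl oxygen. Plot the mean per lipid against measured bulk concentration, and overlay the experimental isotherm to choose. When the table extends to phosphatidylserine, bring in the carboxylate oxygens and rerun both models, because their order can reverse.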